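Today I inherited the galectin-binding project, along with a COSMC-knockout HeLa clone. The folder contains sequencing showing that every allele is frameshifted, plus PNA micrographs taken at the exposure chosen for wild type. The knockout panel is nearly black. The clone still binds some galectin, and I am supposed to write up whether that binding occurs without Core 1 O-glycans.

A rushed write-up would call the binding independent of Core 1 when I have not shown that Core 1 is missing. That exposure could hide a weak signal, and the sequencing speaks only for COSMC. Its homolog COSMC2, despite its old pseudogene label, seems to sustain a little C1GALT1 activity in some human cells. The evidence is confined to lectin staining, so I have to test our HeLa cells directly.

My priority is a matched C1GALT1 knockout. I will treat it, the clone and wild type with neuraminidase, then measure PNA by flow, with lectin-free and sugar-blocked tubes alongside. I will subtract the synthase knockout's signal from the other two and divide the clone's remainder by the wild-type remainder. That ratio describes lectin binding only.

A few fully bright cells would point to a mixed culture. A small shift of the entire population would suggest surviving Core 1, and I would see whether additionally deleting COSMC2 abolishes it. Either way, I will repeat the galectin assay in the verified synthase knockout before claiming independence.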